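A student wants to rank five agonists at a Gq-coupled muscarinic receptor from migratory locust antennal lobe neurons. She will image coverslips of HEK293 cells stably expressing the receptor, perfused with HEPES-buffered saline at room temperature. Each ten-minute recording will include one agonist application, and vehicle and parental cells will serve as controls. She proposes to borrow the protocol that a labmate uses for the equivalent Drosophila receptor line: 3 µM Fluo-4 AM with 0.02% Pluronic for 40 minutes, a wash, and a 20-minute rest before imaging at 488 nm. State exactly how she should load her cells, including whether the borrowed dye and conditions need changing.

The receptor comes from a locust, but the cells taking up the dye are HEK293. Ester cleavage, dye retention and temperature tolerance belong to the host, so difficulties with loading insect neurons shouldn't carry over. Fluo-4 at 3 µM with 0.02% Pluronic is an ordinary choice for these cells.

Could an active agonist appear silent? Dye export or sequestration could weaken the response, but both should be modest over ten minutes at room temperature, and perfusion removes leaked dye. I see no reason to add probenecid by default. The 20-minute rest should allow adequate ester cleavage. Poor coupling is conceivable, although insect Gq-coupled receptors commonly work with mammalian Gq, and a different dye wouldn't repair that anyway.

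A response could also come from the wrong receptor, since HEK293 cells can express endogenous muscarinic receptors, particularly M3. Her parental controls address this when given the same agonist concentrations, while vehicle covers perfusion artifacts. One application per recording limits desensitization, assuming a fresh coverslip each time. Very large calcium peaks could compress the Fluo-4 signal, but its range normally suits these responses. I'd rank potency from concentration-response curves, since a single high dose could make different agonists look alike with any indicator.

For loading, I'd mix 3 µL of 1 mM Fluo-4 AM in dry DMSO with 1 µL of 20% Pluronic F-127 and dilute to 1 mL in her calcium-containing HEPES-buffered saline. She should rinse the coverslip, incubate it in this solution for 40 minutes at room temperature in the dark, and wash three times. After 20 minutes in dye-free saline, also in the dark, she can image at 488 nm with low illumination.

I'm confident that nothing described calls for a different dye or different loading conditions. She should use the borrowed protocol unchanged.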